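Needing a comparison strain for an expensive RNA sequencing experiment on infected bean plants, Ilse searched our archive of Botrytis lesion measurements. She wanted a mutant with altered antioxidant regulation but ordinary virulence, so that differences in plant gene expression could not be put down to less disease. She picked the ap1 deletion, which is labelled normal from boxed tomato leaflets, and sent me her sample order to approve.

The label comes entirely from detached tomato, where weakened oxidant defences can go unnoticed. On bean, ap1 may well cause less disease, confounding Ilse's expression comparison. Before sequencing, she should test mutant and parent together on tomato and intact bean, Nicotiana benthamiana and Arabidopsis. She should model strain × host, accounting for plant and run, and use the bean estimate to decide. To attribute a deficit to host oxidants, she should check whether RBOHD-impaired Arabidopsis improves the mutant proportionally more than the parent. These host differences are thinly documented, so her own measurements should settle it.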